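Cytokine assays are used to show that engineered T cells recognise virus-infected cells, since the T cells release these signalling proteins when triggered. Yet free virus particles bearing the same target can trigger them too. The signal can then overstate recognition of cells, while uninfected controls stay reassuringly negative.

Weighing a calcium precipitate is likewise supposed to give the yield of alginate, a gelling polysaccharide, from a kelp extract. Other substances come down with it, and after mild extraction they can make up most of the pellet. In each case, an unselective measurement has been given a selective name.

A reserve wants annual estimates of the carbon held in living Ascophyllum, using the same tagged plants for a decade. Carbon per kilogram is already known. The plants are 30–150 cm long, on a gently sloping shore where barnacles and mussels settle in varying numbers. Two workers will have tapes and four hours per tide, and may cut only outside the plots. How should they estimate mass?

Any estimate from outer dimensions takes in whatever lies within them. The customary predictor, length times maximum circumference squared, would include canopy mussels just as the cytokine signal includes responses to free virus and the pellet includes foreign solids. Settlement would be reported as carbon gained. A pellet can be taken apart for analysis, but these plants cannot, because separating shoots bound by mussel threads breaks them.

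The workers should therefore measure beneath the tangle, recording length, L, and circumference, c, 2–3 cm above the holdfast. They should measure about 200 outside plants identically, then harvest, clean and weigh them, and fit ln(mass) = a + b ln(L × c). This fits less tightly than the customary predictor but remains usable every year. Predictions are then back-transformed with a bias correction, summed by plot and converted to carbon.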